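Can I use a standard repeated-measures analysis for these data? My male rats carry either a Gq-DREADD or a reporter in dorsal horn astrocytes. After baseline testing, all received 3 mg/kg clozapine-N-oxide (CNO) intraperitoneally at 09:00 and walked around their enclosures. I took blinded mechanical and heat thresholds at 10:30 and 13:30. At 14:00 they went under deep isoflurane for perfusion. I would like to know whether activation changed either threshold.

Yes, the standard analysis fits. The schedule to worry about is one in which rats are anesthetized as CNO begins to act. Low-threshold input from touch and movement at that stage appears to steer nociceptive synapses toward strengthening, whereas they weaken without it. Such rats can show normal thresholds even after fully waking. Yours were walking around after the injection, and the isoflurane came after the final measurement, so it cannot have affected your data.

Proceed as follows.

1. Check your sections for expression in lumbar dorsal horn astrocytes. Apply any prespecified exclusions while you are still blind to the behavioral scores.
2. Reduce repeated trials to one value per rat, time and test. Keep mechanical and heat measurements separate.
3. Subtract each rat's baseline from its values at 1.5 and 4.5 hours.
4. At each time, calculate the effect as the mean change in DREADD rats minus the mean change in reporter rats. Since both received CNO, this allows for drug effects unrelated to the receptor, as well as for repeated testing.
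5. Fit the thresholds, including baseline, with vector, time and their interaction as fixed effects and rat as a random effect. The interaction tests whether the groups changed differently. Inspect the residuals, and consider a log scale for filament forces.
6. Plot individual animals and report the effects with confidence intervals, adjusting for multiple comparisons if you test each time separately.

Read the outcome at face value. A negative mechanical effect means greater sensitivity to touch. Heat thresholds can stay unchanged while mechanical thresholds fall, so that pattern would not suggest failed activation. If neither changes, use the interval widths to judge how large an effect you could have missed. Your measurements end at 4.5 hours, so make no claim about recovery over the following days.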